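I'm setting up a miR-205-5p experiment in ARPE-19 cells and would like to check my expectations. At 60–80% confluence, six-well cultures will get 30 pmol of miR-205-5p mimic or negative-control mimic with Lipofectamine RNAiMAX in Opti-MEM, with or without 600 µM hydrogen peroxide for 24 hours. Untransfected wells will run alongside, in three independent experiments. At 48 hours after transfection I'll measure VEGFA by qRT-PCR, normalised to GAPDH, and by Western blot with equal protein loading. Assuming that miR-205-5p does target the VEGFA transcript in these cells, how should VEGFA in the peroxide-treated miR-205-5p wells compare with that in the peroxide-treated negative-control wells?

Let's ask what differs between our two peroxide-treated wells besides the mimic's sequence. Lipid transfection could injure cells and lower VEGFA, but both receive the same lipid, RNA dose and peroxide, so that burden should cancel. Our 30 pmol is roughly 12–15 nM in a typical well, an ordinary dose, and the untransfected wells will reveal any substantial reagent toxicity.

The cancellation could fail if miR-205-5p itself changed survival under peroxide. However, we measure VEGFA relative to GAPDH or total protein, so simply having fewer cells would not lower it. We would need severe, selective injury, which is unlikely to go unnoticed.

Could peroxide shift GAPDH? It could, but both arms receive it, so only a mimic-specific shift would bias this comparison. Similar GAPDH Ct values at equal RNA input would reassure us, and the blot does not depend on that normaliser.

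We should therefore expect lower VEGFA mRNA and protein with miR-205-5p than with the negative-control mimic under peroxide. Peroxide will probably raise VEGFA, and the mimic should blunt that rise, though not necessarily to the unstressed level. The two readouts may fall by different amounts because microRNAs also repress translation and much VEGFA is secreted.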